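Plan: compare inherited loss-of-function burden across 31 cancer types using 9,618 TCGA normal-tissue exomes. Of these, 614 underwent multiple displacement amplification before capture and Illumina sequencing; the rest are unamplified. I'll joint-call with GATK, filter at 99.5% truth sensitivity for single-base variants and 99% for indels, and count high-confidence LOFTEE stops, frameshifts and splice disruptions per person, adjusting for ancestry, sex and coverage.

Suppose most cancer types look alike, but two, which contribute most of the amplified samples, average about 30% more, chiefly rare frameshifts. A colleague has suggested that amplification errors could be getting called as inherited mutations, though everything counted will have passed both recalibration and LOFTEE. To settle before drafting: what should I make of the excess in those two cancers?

Imagine the excess proves false even though every filter behaved. The step to suspect is one that altered the DNA before sequencing, and amplification does just that. Phi29 polymerase copies bases accurately, but slippage and template switching can create indels and chimeras. Errors arising early, or recurring at susceptible sequences, can reach enough reads to resemble heterozygous variants, especially with uneven allele amplification.

Your filters are poorly placed to see this. These molecules really are in the library, so their reads can have excellent quality. Recalibration at 99% sensitivity is set to retain true indels and guarantees nothing about the false fraction. LOFTEE asks whether a variant would disrupt the gene, assuming it exists. Most random coding indels are frameshifts and, having escaped selection, many will pass. Adjusting for coverage won't remove them.

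The amount needed is small. With roughly 100 to 150 loss-of-function calls per person, 30% means about 30 to 45 extra calls across some 30 million coding bases, and fewer if you count only rare variants. Amplification could readily supply that. Real predisposition typically adds one damaging allele in a minority of patients, a fraction of a variant on average. Residual ancestry differences should affect stops and splice variants too, so they fit a frameshift excess poorly.

I would treat the excess as a probable amplification artifact and not draft it as cancer biology. Repeat the comparison using only unamplified samples, and compare amplified with unamplified samples within each cancer where possible. Check the extra indels for low allele fractions and homopolymer context, then look for them in unamplified DNA from the same patients, including tumour DNA, where inherited variants should usually appear. I expect most to vanish. If those two cancers have too few unamplified samples, a covariate cannot separate method from disease, and you should report their frameshift burden as not assessable.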